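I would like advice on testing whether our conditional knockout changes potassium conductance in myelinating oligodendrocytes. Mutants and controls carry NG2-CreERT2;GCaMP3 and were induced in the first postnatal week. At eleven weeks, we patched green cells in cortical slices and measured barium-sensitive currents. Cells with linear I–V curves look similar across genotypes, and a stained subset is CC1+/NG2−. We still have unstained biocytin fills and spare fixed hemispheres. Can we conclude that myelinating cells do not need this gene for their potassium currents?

You cannot conclude that yet, because you may have recorded almost no myelinating cells. Native GCaMP3 signal drops during maturation, which steers the pipette toward earlier stages even in adults. Those cells become linear and CC1+/NG2− before they make sheaths. Establish which stage you compared before interpreting the similarity.

1. Relabel the linear group in both genotypes as "differentiating (putatively premyelinating) oligodendrocytes," and specify that live fluorescence guided selection.
2. Develop the remaining fills and stain for myelin basic protein (MBP), dividing CC1 and NG2 among cells if channels are limited. Use 1% Triton and leave the primary antibody on for four nights.
3. Check the myelin beside each cell at the same depth. If it is unstained, the cell's MBP status is unknown.
4. Acquire confocal sections about 0.3 µm apart and read them individually. Passing sheaths can appear to belong to your cell in a projection.
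5. Stage the cells blind to genotype. Precursors are NG2+/CC1−, with rectification and sodium currents. Premyelinating cells are linear and CC1+/NG2−, with ramified, MBP-negative branches. Myelinating cells have filled processes that join MBP+ sheaths, a finding that overrides the provisional label.
6. Compare currents within each stage, treating the mouse as the experimental unit. Expect your result to apply to differentiating cells.
7. Amplify GCaMP3 with anti-GFP in the spare hemispheres of both genotypes. The dimming rests on qualitative observation and has no established mechanism, so this check matters. Labeled myelinating cells that show up only with amplification would support selection bias.
8. To answer your original question, record a new cohort using a reporter you have verified to be bright in sheath-bearing cells. A reasonable candidate is tdTomato.

Until then, report the gene's role in myelinating cells as untested. A defect that begins after sheath formation could be missing entirely from your current data.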